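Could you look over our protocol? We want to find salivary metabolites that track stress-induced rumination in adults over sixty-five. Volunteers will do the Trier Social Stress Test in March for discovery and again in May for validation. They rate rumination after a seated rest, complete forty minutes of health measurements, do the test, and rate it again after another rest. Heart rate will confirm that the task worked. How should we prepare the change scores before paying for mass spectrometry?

First establish that May will produce any rumination to validate against. In young adults, reliable increases over an early baseline can dwindle to a few percent on repetition, even though heart rate and distress still rise. Around a third of high ruminators may finish reliably lower, though scores can fall before the task starts. This evidence is from one laboratory and may not transfer to your age group or interval.

1. Pilot both exposures, adding a rumination rating immediately before the stressor. Keep your existing ratings after equally long rests.
2. From each baseline, calculate (post − pre) / (SD × √(2 × (1 − r))), using the baseline standard deviation and scale reliability r. Use the same denominator in both months.
3. Count results above 1.96, below −1.96 and in between, by visit and trait rumination level. Noise yields about 2.5% per tail.
4. Plot raw ratings and check whether May starts higher, suggesting anticipation.

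If both baselines show chance-level increases and no mean rise on repetition, validate in fresh volunteers. Otherwise you could discard a good marker for lack of a response.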